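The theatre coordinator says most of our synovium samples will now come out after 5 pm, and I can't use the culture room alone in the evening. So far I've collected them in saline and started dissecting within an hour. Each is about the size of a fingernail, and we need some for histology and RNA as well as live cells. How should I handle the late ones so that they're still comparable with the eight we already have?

I'd have each sample divided on the evening it comes out, stabilise the histology and RNA pieces straight away, and refrigerate the rest for culture next morning. Live cells tolerate a night in the cold much better than the expression profile does. Dividing takes ten minutes with sterile instruments and needs no culture room, so ask whether you or a trained theatre colleague can do it somewhere approved, using three prelabelled pots.

Keep the saline collection and one-hour limit, and cut so that each portion includes lining. Put the histology piece in at least ten volumes of 10% neutral buffered formalin, matching your previous fixation time, typically 24 hours. For RNA, put pieces under 5 mm thick into five to ten volumes of RNAlater at 4°C overnight, then drain and store at minus 80°C. If the first eight were snap-frozen, stick with that, using dry ice left ready.

Submerge the largest portion, unminced, in 10 to 20 mL of cold DMEM with antibiotics, plus 10% FBS if you normally use it. Hold it at 4°C and process it first thing, ideally within 16 to 18 hours. Synovial fibroblasts generally grow well after this, although the initial yield may dip. Compare cultures at the same passage. Fresh immune cell profiles are more sensitive, so for flow cytometry or single-cell work, arrange an evening buddy and process immediately.

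To check comparability, split the culture portion of your next two or three daytime samples, processing half immediately and half after the overnight hold. Compare viability, time to confluence and your main readout. Record excision and processing times throughout, and check that late samples aren't concentrated in one patient group.

If nobody can divide a sample, refrigerate it whole in medium. It should still give you cells and reasonable morphology, but analyse its RNA separately. Fridays need their own plan, so book Saturday cover or take only histology and RNA.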